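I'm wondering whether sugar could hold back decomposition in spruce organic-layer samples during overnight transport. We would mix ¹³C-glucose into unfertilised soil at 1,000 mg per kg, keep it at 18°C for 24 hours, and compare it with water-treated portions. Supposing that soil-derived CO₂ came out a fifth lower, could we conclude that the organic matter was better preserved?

Most people would worry about CO₂ from the sugar itself, but your label lets you subtract that. The harder problem is that you are judging breakdown through a later metabolic step, which your additive can influence separately. Such a readout can shift with no corresponding shift upstream. Bacteria missing certain export pumps, for example, turn up an iron-starvation marker through a separate stress response, while other iron markers stay level.

Your microbes would probably be respiring sugar in place of native carbon, and might still be digesting the sample for nitrogen. You could adopt a preservative that hastens the change you want to prevent.

So you could conclude only that less native carbon escaped. In spruce soil, that can coincide with a severalfold rise in gross nitrogen mineralisation. Run ¹⁵N pool dilution alongside, giving both treatments 3 mg N per kg as labelled ammonium and extracting separate jars immediately, at 4 hours and at 24. If both fluxes drop, preservation becomes more credible. If mineralisation rises, the fluxes have decoupled, and you should not claim that breakdown slowed.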